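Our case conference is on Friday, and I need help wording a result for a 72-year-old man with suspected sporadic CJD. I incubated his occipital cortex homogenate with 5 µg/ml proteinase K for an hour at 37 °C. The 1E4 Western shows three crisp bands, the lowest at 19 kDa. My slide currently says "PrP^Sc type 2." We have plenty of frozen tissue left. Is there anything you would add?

Change the slide to "19 kDa, 1E4, 5 µg/ml proteinase K, one hour, 37 °C; type undetermined." Avoid even provisional type 2. With this antibody, underdigestion can make type 1 look about 2 kDa smaller, and protease-sensitive abnormal PrP can look the same.

Before Friday, repeat at 0, 5, 10, 25, 50 and 100 µg/ml, adding a 3F4 blot and type 1, type 2 and non-CJD controls. Type whichever band survives above 25 µg/ml, where those controls read correctly. If 21 kDa takes over, report type 1. If nothing survives, investigate protease-sensitive PrP^Sc.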